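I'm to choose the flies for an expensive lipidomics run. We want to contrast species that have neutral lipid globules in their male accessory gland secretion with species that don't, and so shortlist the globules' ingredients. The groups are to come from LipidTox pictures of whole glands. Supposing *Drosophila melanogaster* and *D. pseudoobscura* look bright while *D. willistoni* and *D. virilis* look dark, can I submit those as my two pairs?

That pairing would put a globule producer in my comparison group, and I could discard the very ingredients we're after. *D. willistoni* globules show poorly with LipidTox while the gland is closed and stain when it's pierced. *D. virilis* shows little or nothing even after opening. Whole-gland pictures can't separate the two cases.

So each dark candidate is unassigned until I've stained pierced and whole glands next to identically treated *D. melanogaster*. I'll fix for 20 minutes in 4% paraformaldehyde and use LipidTox at 1:50 in phosphate-buffered saline for an hour. I must also see secretion remaining, by bright-field and differential interference contrast.

Anything still dark gets a separate opened batch in LysoTracker Deep Red, at 1:100 for an hour. That won't identify lipid, but it can expose a dye-specific miss. Only retained contents negative with both dyes, beside a good control, qualify for my "none detectable" group. Ambiguous preparations get redone.

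I'll pencil *D. willistoni* in with the producers and hold the submission until the groups are verified.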